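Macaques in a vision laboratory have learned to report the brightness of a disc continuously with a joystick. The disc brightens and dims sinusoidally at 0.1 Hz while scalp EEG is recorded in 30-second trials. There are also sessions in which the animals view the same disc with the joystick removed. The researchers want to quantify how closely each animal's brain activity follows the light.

Start by writing a trial as a sum:

s0(t) = slow sensory wave + brief evoked responses + task activity + noise.

The first three terms all repeat every 10 seconds, so their power falls at multiples of 0.1 Hz. Averaging trials cannot separate them.

**The task term determines which frequency to use.** A tracking hand speeds up twice per cycle, once in each direction, so activity related to its speed repeats at 0.2 Hz. Continuous reporting can thus add harmonics while leaving the fundamental almost unchanged. The usual harmonic sum would credit that activity to vision. Measure 0.1 Hz alone by default. Compare the two session types at each frequency, and admit a harmonic only if it persists without the joystick, taking its value from those sessions.

**The brief responses determine the cleaning.** A repeating pulse can contribute power at the fundamental even when no slow wave exists. Keep the high-pass cutoff around 0.02 Hz or lower, look for pulses in the waveforms, and treat all sessions alike:

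1. Form s1 from s0 with a 0.5-second moving mean.
2. Form s2 from s1 with a 2-second median filter followed by a Gaussian filter of 1-second full width at half maximum.
3. Since s1 − s2 estimates the pulses, retain s0 − s1 + s2.

Fit the windows to the observed pulses, keeping them much shorter than a cycle.

**The noise determines the baseline.** For electrodes chosen beforehand, Fourier transform each three-cycle trial and average log power across trials, giving L(f). Adjacent bins estimate the background, so

score = L(f0) − [L(f0 − Δ) + L(f0 + Δ)]/2,

where f0 = 0.1 Hz and the unpadded spacing Δ = 1/30 Hz.

A real response also has consistent trial phases φ at f0. Require scores above zero across animals and |mean(exp(iφ))| above a random-phase null. Otherwise, report no reliable response, whatever the harmonics show.

The supporting evidence is thin and concerns human responses to sound and heat. Use the viewing sessions to check that the task spares the fundamental in macaques.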